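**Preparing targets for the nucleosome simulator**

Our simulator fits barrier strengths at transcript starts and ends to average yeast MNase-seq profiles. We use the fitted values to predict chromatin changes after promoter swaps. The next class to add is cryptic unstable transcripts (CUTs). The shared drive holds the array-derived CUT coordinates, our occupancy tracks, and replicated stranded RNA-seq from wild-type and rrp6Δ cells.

1. Retest every entry for stabilisation, because that defines a CUT. Require (rrp6Δ + 1)/(wild type + 1) to stay around two or higher, using mean per-base coverage per ten million mapped reads.

2. Profile the full, confirmed and unconfirmed sets separately over 500 bp around each end, because a misclassified minority can create a dip that the simulator would fit as a barrier.

3. Fit only the confirmed profile, so that predictions rest on demonstrated CUTs. Record poorly covered entries as undecided, since faint CUTs are easily missed.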